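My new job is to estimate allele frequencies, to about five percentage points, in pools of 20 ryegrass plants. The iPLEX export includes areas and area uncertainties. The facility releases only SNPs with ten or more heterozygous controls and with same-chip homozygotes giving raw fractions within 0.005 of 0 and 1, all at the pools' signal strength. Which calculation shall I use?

These are ratios that may approach their limits, where false signal from an absent component would drag them inward. iPLEX often gives a missing allele some area, probably baseline noise, making fixed pools seem variable. That's the reason for subtracting area uncertainties and calibrating on all three genotype means.

But such area would show in the homozygotes, and mine must already lie within 0.005 of the ends, on the same chip and at comparable intensity. There's nothing appreciable to remove.

The ordinary heterozygote correction will therefore serve. For each SNP, I'll calculate k as the mean ratio of A area to B area in heterozygotes, then report each pool's B frequency as kB/(A + kB), using the areas as supplied.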